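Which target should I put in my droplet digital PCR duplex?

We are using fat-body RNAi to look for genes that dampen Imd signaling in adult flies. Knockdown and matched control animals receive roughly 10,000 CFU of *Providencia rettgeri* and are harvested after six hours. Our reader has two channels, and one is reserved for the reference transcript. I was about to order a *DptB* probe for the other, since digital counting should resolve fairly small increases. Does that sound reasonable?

**Best answer:** Give the free channel to *Attacin D* (*AttD*). Under your infection conditions, removing a real Imd inhibitor can leave both Diptericins at control levels while *AttD* rises. A limit on Diptericin induction is the suspected reason, though it has not been established. Counting droplets more precisely cannot recover a difference that the fly never produced.

I would set up the screen as follows.

1. Collect infected and unchallenged replicates for every knockdown and control.
2. Dilute the cDNA so that both channels retain enough negative droplets for quantification.
3. Divide the *AttD* concentration by the reference concentration in each sample. Divide that ratio by the mean ratio for infected controls. A value consistently above one marks a candidate.
4. Before screening, run a *pirk* mutant against its own wild type. This advice rests on just two regulators, and not every lab sees the same pattern. If *AttD* does not rise in your pilot, try a milder infection or another target before trusting negatives.
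5. Verify hits with an independent mutant, tested over a deficiency or by rescue, since genetic background can shift one peptide gene's response. A flat *DptB* result is no reason to reject a hit.

A second duplex containing *Defensin* can help sort the hits. With *P. rettgeri*, it draws on both Toll and Imd, whereas *AttD* needs only Imd. Losing an upstream brake like Pirk raises both. Losing Pickle, which restrains transcription driven by Relish alone, raises only *AttD*. Treat those patterns as clues to mechanism.

Do not carry the panel over to another stimulus untested. Heat-killed *E. coli* mixed with *Micrococcus luteus*, for instance, makes *AttD* depend on both pathways and can conceal Pickle loss. For each new challenge, choose a target that remains inducible without *spätzle* but loses induction without *Relish*.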